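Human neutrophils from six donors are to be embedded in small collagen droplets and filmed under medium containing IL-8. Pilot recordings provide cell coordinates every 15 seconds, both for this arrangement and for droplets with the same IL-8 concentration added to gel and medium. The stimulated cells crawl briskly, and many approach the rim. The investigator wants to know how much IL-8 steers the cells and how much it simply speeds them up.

Measure speed with the droplets that have IL-8 in both compartments, but judge direction against attractant-free and reversed droplets. Equal additions do not guarantee equal free concentrations. Collagen may adsorb IL-8 and leave a weak outward gradient, so subtracting this control's drift can remove real chemotaxis. A drift of 0.5 µm/min would erase half of a 1 µm/min response.

1. For every donor, put IL-8 in the medium only (gradient), neither compartment (baseline), both (uniform), and the gel only (reversed).
2. Keep one frame interval and track embedded stationary beads. Jitter inflates speed at short intervals, while long intervals miss turns.
3. From each cell's distance r to the droplet center, calculate outward velocity v = mean[r(t+Δt) − r(t)]/Δt and speed s = mean(step length)/Δt. The chemotactic index is v/s.
4. Fix one analysis window from the pilots. The response can peak near five minutes and fade after ten.
5. Confirm that baseline v is near zero. Estimate chemotaxis as v(gradient) − v(baseline), with confidence intervals across donors.
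6. Estimate chemokinesis as s(uniform) − s(baseline).
7. Report v(uniform) separately. If it is positive, v(gradient) − v(uniform) is conservative, and a null difference does not exclude chemotaxis.
8. Check that reversed droplets give negative v. Magnitudes need not match, because exposure histories differ.
9. Rotate stimulated tracks randomly about their starting points, away from the rim, and recompute v. The observed gradient value should exceed this null distribution. Baseline cells move too little to expose artifacts that require motility.

Evidence for the drift is limited to one droplet system. Adsorption is untested, and consumption by cells or edge effects could contribute, so measure your own drift instead of applying a fixed correction. Subtraction remains reasonable if there is none, or if free IL-8 is verified to be uniform.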